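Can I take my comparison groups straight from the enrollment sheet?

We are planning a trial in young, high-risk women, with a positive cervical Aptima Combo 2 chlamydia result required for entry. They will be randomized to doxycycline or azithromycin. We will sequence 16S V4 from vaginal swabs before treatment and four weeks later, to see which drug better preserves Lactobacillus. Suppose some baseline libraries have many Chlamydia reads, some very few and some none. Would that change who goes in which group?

Best answer: No, use the enrollment sheet.

Chlamydial reads affect grouping when high-risk women serve as uninfected controls on the strength of a negative clinical test. There, a small number of confirmed cases shows that reads can reveal DNA the test missed, so one tests a separate specimen by qPCR and moves confirmed women out of the controls.

Your entry criterion is a positive test. You have no uninfected control group for a missed positive to hide in, and your two groups are set by random allocation. The libraries with no chlamydial reads are also unsurprising. Cervicovaginal 16S sequencing misses roughly 40 percent of infections, so those women's diagnoses stand.

The ordinary analysis is the right one:

1. Record each woman's assigned drug and link her two swabs to her participant number.
2. Extract and sequence as you normally would, with both arms spread across batches.
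3. Denoise the reads, remove chimeras, assign taxonomy and apply your usual depth and abundance filters.
4. Calculate Lactobacillus relative abundance at each visit, as Lactobacillus reads divided by total retained reads, and apply the transformation specified in your protocol.
5. Model the four-week value with treatment arm and the baseline value as predictors.
6. Report the difference between arms with its confidence interval, along with the number of women missing a follow-up swab in each arm.

Keep every woman in the arm to which she was randomized, whatever her baseline Chlamydia count, and run the comparison as planned.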